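Glance at sequencing data from tumor nuclei, and you might dismiss every profile rich in mitochondrial RNA as preparation damage. Yet where the tumor was already dying, many are real cancer cells, and the customary filter erases them. A criterion drawn from ordinary specimens loses whichever real class doesn't resemble them. Take that thought to a culture collection.

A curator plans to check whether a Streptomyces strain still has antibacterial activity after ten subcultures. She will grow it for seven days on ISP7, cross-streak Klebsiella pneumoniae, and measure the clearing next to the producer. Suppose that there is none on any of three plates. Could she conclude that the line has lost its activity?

Her test also recognizes only the ordinary appearance, so anything else counts as failure. Adjacent clearing is her filter, and what it could erase is inhibition at a distance. With these organisms on ISP7, growth sometimes persists beside the producer and disappears farther out. We have few observations and no established explanation, but she could be writing off a working culture.

So a zero gap is insufficient. She should swab a 0.5 McFarland suspension evenly across the test plates and producer-free plates of the same batch, confirm uniform control growth, and compare the streaks along their full length. A distant thin patch calls for a repeat with fresh inoculum. She can report inactivity under these conditions only if no stretch differs from the control.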